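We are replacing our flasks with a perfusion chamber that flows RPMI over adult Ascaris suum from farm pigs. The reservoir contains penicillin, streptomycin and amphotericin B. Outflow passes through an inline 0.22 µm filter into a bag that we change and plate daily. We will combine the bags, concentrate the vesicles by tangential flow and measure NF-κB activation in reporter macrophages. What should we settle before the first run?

Put ciprofloxacin in the reservoir at 5 µg/mL for the entire run, after washing the worms with 10 µg/mL plus your existing antimicrobials. Otherwise, mycoplasma from the pig gut may survive, slip through the inline filter, concentrate with your vesicles and trigger the reporter through TLR2. Neither plating nor endotoxin testing rules this out.

Give each day's bag its own mycoplasma PCR, and combine only bags with negative PCR and plates. This dosing has little validation, so first check contamination, worm movement and vesicle activity in runs with and without ciprofloxacin.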